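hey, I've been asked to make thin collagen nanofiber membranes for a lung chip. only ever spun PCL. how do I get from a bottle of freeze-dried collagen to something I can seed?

Spin it from HFIP, then crosslink it, or it will dissolve in medium.

- Check that it's soluble type I collagen, then stir overnight at 8% w/v. HFIP is corrosive and toxic, so dissolve and spin under extraction.
- Start at 18 kV, 15 cm and 0.5 mL/h, below 40% humidity, aiming for 10 µm on nonstick foil. Raise the concentration if it beads.
- Mount on frames and vacuum dry overnight.
- Crosslink overnight in 50 mM EDC and 20 mM NHS in 95% ethanol.
- Disinfect in 70% ethanol for 30 minutes, wash well in sterile PBS, and soak in medium overnight before seeding.

HFIP largely denatures collagen, so add a native collagen coating if that matters. If the chip stretches, test a wet membrane first, and blend 50:50 with PCL if it tears.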